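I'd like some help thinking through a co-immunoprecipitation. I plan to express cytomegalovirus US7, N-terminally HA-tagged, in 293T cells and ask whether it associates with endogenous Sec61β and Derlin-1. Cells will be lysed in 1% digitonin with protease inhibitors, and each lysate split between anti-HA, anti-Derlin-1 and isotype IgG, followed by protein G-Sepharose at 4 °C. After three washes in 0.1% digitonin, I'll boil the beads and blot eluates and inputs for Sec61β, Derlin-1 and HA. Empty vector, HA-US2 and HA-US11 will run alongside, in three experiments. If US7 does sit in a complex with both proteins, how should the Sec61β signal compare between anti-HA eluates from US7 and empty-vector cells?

A misleading result with clean controls would most plausibly arise from Sec61β coming down for a reason other than a stable complex. Every ER-targeted protein passes through the translocon, and digitonin preserves that machinery, so newly made HA-US7 could carry some Sec61β with it. Neither empty vector nor isotype IgG would reveal this, and US2 and US11 are expected to engage ER dislocation machinery themselves. Nascent chains are normally a small fraction of the accumulated bait, however, so this is more likely to explain a faint band than strong enrichment. An unrelated HA-tagged ER membrane protein would settle a marginal result.

The tag itself could in principle recruit Sec61β, which empty vector would also miss. That would require a nine-residue epitope with no established affinity for the translocon to hold it through three washes, which is unlikely. Tag position matters more, because US7 has a signal peptide and HA should sit after its cleavage site. A tag that was removed or prevented targeting would generally show up as missing or wrongly sized HA signal in the inputs, so this would probably not be a hidden failure.

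The complex could also dissociate during handling. Digitonin at 1% is well suited to preserving these membrane assemblies, and 0.1% in the washes remains above its approximate critical micelle concentration, so substantial loss is not the expected outcome.

If US7 sits in the proposed complex, Sec61β should be clearly enriched in the anti-HA eluate from US7 cells, as a band at roughly 10 to 14 kDa, and absent or at background in the empty-vector eluate. Inputs should be comparable and IgG lanes essentially blank. Recovery of only a small fraction of input Sec61β would be normal. Derlin-1 should also accompany HA-US7, and anti-Derlin-1 should recover HA-US7. That pattern would support association with both proteins, without by itself proving direct binding or a single three-way complex.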